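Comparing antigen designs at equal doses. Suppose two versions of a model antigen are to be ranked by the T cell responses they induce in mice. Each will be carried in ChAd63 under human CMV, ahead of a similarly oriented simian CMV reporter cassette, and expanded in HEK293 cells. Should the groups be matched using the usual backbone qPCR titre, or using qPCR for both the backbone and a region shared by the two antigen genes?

Measure both targets. In ChAd63, a gene lying between human and simian CMV promoters can disappear almost completely within three passages. The promoters probably recombine, even though they share only about 61% identity. A backbone assay counts intact and deleted genomes alike, so an apparently inferior antigen could simply be the one whose stock has lost more of its gene.

Begin with DNA from each purified stock, at the passage intended for immunisation. Digest it beside its own parental plasmid, choosing enzymes that free the antigen gene. A reduced antigen fragment together with new bands demonstrates rearrangement. An unchanged pattern excludes extensive loss, although it can overlook a minority of deleted genomes.

Next, quantify antigen and backbone in both virus and plasmid, and calculate:

Retained fraction = (antigen/backbone in virus) ÷ (antigen/backbone in plasmid).

The plasmid supplies the ratio expected when every molecule carries the gene. Multiply the backbone titre by the retained fraction to obtain the antigen-bearing titre. If one stock were fully intact and the other retained a tenth, equal backbone doses would conceal a tenfold difference in antigen gene dose. Injecting ten times more of the second would also give ten times more vector, so such a stock should be replaced.

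Before rebuilding, sequence across the deletion. A hybrid promoter confirms promoter recombination, whereas a junction elsewhere warns that different promoters may not solve the problem.

Where the reporter need not reach the same cells, move it into its own vector and titrate the mixture. Where it must, first try human CMV upstream and human EF1α downstream, with different polyadenylation signals, at E1 of Ad5. This is a starting point for research, as EF1α may be unsuitable in a clinical vaccine. Use the same design for both antigens, verify retention, and compare them at equal doses of antigen-bearing genomes.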